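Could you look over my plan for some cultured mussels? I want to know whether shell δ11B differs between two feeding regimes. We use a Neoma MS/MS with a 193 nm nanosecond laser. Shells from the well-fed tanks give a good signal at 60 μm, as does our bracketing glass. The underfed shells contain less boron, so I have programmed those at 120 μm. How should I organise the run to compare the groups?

As programmed, the run could credit diet with a difference made by the laser. Your underfed shells would read too high, because on this system carbonate δ11B climbs once the beam is wider than that used on the glass. Older instruments and plasma-loading arguments suggest the opposite sign, so they would mislead you here.

Start with a clean skimmer cone and your most boron-poor shell. Find a diameter that yields roughly 40 mV of 11B on 10^11 Ω amplifiers, which usually gives precision better than 1‰. Try 50–80 μm at 4.5 J/cm² and 12 Hz first.

Above all, use that diameter for both groups and the glass, within 10 μm, and keep fluence, repetition rate and mode identical. Make no adjustment for shell ablating faster than glass. If you really need 120 μm, move everything to 120 μm and recheck accuracy.

Intersperse secondary standards covering your shells' textures and B/Ca ratios. Compare the diets once their measured minus accepted values fall within combined uncertainty and show no trend with signal or B/Ca.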